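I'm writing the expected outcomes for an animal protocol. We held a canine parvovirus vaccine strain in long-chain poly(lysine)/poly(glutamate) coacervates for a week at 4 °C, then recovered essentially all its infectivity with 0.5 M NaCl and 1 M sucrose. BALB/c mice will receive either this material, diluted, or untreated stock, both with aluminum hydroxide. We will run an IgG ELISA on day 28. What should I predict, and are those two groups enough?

Write that you expect lower IgG from the recovered virus. Cold storage and full infectivity make equal responses sound reasonable, but your dose still contains the polypeptides. Despite polylysine's reputation as an adjuvant, regard them as a probable hindrance. They could cover key epitopes without blocking infection, or take up binding sites on the alum. The salt and sucrose could also interfere.

Two groups cannot separate these contributions, so use five, matching alum throughout and capsid dose wherever virus is given:

1. Give free virus in buffer as the reference.
2. Give free virus in release solution to test the vehicle.
3. Add polypeptides to that mixture to test carryover.
4. Give recovered virus to test encapsulation itself.
5. Give polypeptides without virus to establish background.

Titrate sera on native antigen, compare the first four groups successively, and report the recovered-to-free ratio of geometric mean titers with its confidence interval. Leave any fold reduction out of your prediction. The supporting evidence is slim and establishes neither a mechanism nor a loss of protection.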